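In a Na⁺-free bath, pipette Cs⁺ flows outward through cardiac Na⁺ channels and can completely hide the inward tetrodotoxin (TTX)-sensitive Ca²⁺ current, I_Ca(TTX). Cs⁺ is the usual choice for suppressing K⁺ currents, but TTX blocks its efflux along with the Ca²⁺ influx, so TTX subtraction returns the sum of two opposing currents. Mouse left ventricular apex myocytes show only outward TTX-sensitive current with Cs⁺ inside, yet show inward current with impermeant N-methyl-D-glucamine (NMDG⁺). Their Ca²⁺ current is smaller than the septum's, but Cs⁺ makes it look absent. K⁺ is no substitute, because it also flows outward.

To compare I_Ca(TTX) between regions, replace pipette Cs⁺ with NMDG⁺.

1. Fill pipettes with 150 mM NMDG⁺, 4 mM Mg-ATP and 5 mM EGTA, adjusted to pH 7.3 with HCl/Tris base.
2. Use a bath without Na⁺, Cs⁺ or K⁺, which could carry inward current. One option is 150 mM NMDG⁺, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4 with HCl/Tris base. Keep solutions identical across groups.
3. Hold at −100 mV and step to voltages between −90 and −25 mV. Repeat in 10 µM TTX, subtract, and compare current densities.

This pipette recipe also omits ingredients such as tetraethylammonium and glutamate, so the gain in inward current may not equal the amount Cs⁺ was hiding.

Unmasking with NMDG⁺ is established in mouse apex at room temperature. Outward current also occurs in other mouse ventricular regions, human left ventricle and cells expressing the cardiac Na⁺ channel Nav1.5, so masking is a risk there too. With Cs⁺, mouse septum and mouse and human endocardium still show inward current at the more negative steps, but it may be underestimated.

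To keep Cs⁺ in another preparation, first compare both pipette solutions in each group, using the same isolation and bath. If Cs⁺ gives outward TTX-sensitive current, or NMDG⁺ gives clearly more inward current, use NMDG⁺ throughout. This comparison detects the problem without identifying its cause. Matching inward currents with no outward component mean Cs⁺ is adequate for those cells and voltages. No current with either solution is inconclusive, so test your setup on mouse septal cells.

Cs⁺ remains right for L-type Ca²⁺ currents recorded from −50 mV, where Na⁺ channels are inactivated, for large Na⁺ currents well below reversal, and for studying outward permeation itself. For comparing I_Ca(TTX) between regions, use NMDG⁺.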